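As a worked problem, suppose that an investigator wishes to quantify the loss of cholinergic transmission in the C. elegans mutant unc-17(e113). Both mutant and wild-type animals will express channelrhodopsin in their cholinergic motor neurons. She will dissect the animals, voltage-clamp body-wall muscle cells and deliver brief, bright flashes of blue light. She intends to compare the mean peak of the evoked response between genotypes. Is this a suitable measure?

A peak is useful for detecting a release defect only if the defect changes it, and in pooled muscle calcium imaging a severe defect may not. Under sustained light, *unc-17(e113)* reaches a normal calcium peak and then declines early. Such experiments call for 120 seconds of stimulation and a comparison of peak-normalised traces as well as raw peaks.

This investigator, however, is measuring current in voltage-clamped muscle after brief flashes. In that preparation, evoked currents in *unc-17* nearly vanish, so amplitude displays the defect plainly. The two kinds of experiment differ in stimulation and preparation as well as readout, and she does not need to know which difference accounts for the contrast in order to use her measure.

She should keep the holding potential, solutions and flash settings the same for both genotypes. For each cell, she should measure the peak current from the pre-flash baseline, then compare the groups with animals as the replicates. She can proceed as planned and report the reduction in evoked current amplitude.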